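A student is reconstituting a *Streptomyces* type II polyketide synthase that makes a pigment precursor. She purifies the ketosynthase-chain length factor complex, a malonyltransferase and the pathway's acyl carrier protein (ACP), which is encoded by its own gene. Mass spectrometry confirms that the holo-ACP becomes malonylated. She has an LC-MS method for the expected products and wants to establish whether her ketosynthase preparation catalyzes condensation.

**When should a condensation assay include a substitute carrier from the outset?**

It should when the ACP was excised from an iterative type I synthase, because such fragments can load yet fail with an active ketosynthase.

**Does that concern apply here?**

It does not. Her ACP naturally works as a separate protein and has lost no tether, so adding *E. coli* ACP is unnecessary.

**How should she proceed?**

She should incubate her proteins with malonyl-CoA and analyze the products beside a control lacking ketosynthase. Product that depends on the ketosynthase demonstrates condensation.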